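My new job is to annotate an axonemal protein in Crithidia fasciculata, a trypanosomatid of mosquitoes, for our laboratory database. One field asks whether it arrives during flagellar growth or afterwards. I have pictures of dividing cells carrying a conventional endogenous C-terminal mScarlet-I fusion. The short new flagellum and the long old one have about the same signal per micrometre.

I will leave that field provisional. In T. brucei, tagging this end can abolish a late protein's enrichment in older flagella without mislocalising it, possibly because the 3′ untranslated region is exchanged or binding partners are disturbed. I do not know whether Crithidia behaves likewise. To find out, I need mScarlet-I on the N terminus, with the downstream region untouched, and the same background-corrected comparison per micrometre. Equal signals again would support arrival during growth. A dimmer new flagellum would suggest later arrival, which I would verify with an antibody in unmodified cells.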